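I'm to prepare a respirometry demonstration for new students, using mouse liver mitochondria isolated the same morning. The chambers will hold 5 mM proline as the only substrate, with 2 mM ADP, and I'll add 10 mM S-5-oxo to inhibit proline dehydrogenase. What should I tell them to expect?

Deterioration in storage is the obvious worry, but the preparation will be only hours old.

I am, though, relying on one compound to reveal an enzyme's role. That misleads when the compound is ineffective in the chosen tissue, because the enzyme carries on and seems uninvolved. S-5-oxo does this in mouse kidney mitochondria. For unknown reasons it leaves their respiration essentially unchanged, although tetrahydro-2-furoic acid inhibits both kidney and liver, so resistance there can't exclude the enzyme.

My mitochondria will come from liver, however, and 10 mM against 5 mM proline is just where S-5-oxo is known to work. I'll record a steady rate, add it as planned, and tell the students to expect oxygen consumption to slow.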